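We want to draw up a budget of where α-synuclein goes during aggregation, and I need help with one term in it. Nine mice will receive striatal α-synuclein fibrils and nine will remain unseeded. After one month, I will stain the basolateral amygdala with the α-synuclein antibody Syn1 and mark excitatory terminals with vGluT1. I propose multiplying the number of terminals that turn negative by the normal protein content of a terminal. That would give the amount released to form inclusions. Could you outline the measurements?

Change the calculation first, because it assumes that a negative terminal has lost everything. In mouse basolateral amygdala a month after striatal seeding, Syn1 leaves about three quarters of vGluT1 terminals unlabelled, whereas Syn9027 leaves only about a quarter. With both antibodies, mean intensity falls by a third or a little more. Your budget would change greatly with the antibody you chose.

Work through these steps on a few mice per group before processing the rest.

1. In a single run, stain adjacent sections for vGluT1 with either Syn1, which binds residues 91–99, or Syn9027, which binds residues 130–140. Include negative controls, ideally from a knockout.
2. Identify terminals from vGluT1 alone and count their density, since missing terminals would need their own budget entry.
3. Outline 20 terminals per image and measure their α-synuclein intensity after subtracting background.
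4. Score positive fractions with each antibody's cutoff unchanged between groups. Average within mice, and compute percent intensity loss as 100 × (1 − seeded mean / unseeded mean).
5. Express each terminal's intensity as a fraction of its antibody's unseeded mean. Compare the two distributions using several identical cutoffs above background. A gap that disappears was produced by scoring.
6. If a gap survives, try antigen retrieval, a treatment that can expose hidden binding sites, on both groups. It may not help. Syn1 signal that recovers more in seeded tissue points to masking, while other outcomes leave the cause unresolved.

"Does anyone actually know why the two antibodies disagree?" the scientist asks.

The cause has not been established. Aggregation might conceal Syn1's site, or a real but moderate loss might take many terminals below only one antibody's detection cutoff. The first would mean that some of the apparently missing protein is still there. Enter the intensity loss for each antibody in your budget as lost staining, give both positive fractions alongside it, and do not convert negative terminals into an amount of protein released.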